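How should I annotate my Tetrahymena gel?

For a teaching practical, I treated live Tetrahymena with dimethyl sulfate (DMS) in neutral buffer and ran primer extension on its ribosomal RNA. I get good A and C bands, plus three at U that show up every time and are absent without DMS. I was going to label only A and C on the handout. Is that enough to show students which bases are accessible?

Best answer: Label the U bands too, using their own symbol. Ribosomal RNA carries many pseudouridines, which a sequencing ladder shows as U and which DMS seems to hit more easily. Your students could be looking at modified bases. Stick to A and C for folding restraints, though.

Don't take the assignment on trust, since there is little evidence and experience varies from lab to lab. Consult a modification map, then check with CMCT, a carbodiimide.

Start from around 30 micrograms of total RNA from cells given no DMS. Add CMCT to 0.17 M in denaturing urea-bicine-EDTA at about pH 9, and allow 10 minutes at 37 °C. Precipitate, redissolve in 50 mM sodium carbonate containing 2 mM EDTA (pH 10.4), and leave for four hours at that temperature. Extend your primer alongside a mock reaction without CMCT. Any of your three sites that gives a CMCT-specific stop is probably an accessible pseudouridine. If G and U bands appear everywhere, suspect incomplete alkaline reversal.

If you cannot run this, write "possible pseudouridine, or uridine in an unusual local environment" on the handout.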